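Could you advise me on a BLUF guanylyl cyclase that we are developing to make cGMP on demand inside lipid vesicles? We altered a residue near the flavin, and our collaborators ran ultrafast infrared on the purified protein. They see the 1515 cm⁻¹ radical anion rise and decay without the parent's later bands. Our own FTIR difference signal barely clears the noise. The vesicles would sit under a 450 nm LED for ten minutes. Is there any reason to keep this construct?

Yes, keep it until you have measured cGMP production under your LED. Ten minutes of illumination can maintain a substantial amount of a long-lived signaling state even when one flash makes too little to see. Your FTIR cannot settle the matter either, because protein that is switched on beforehand contributes no difference signal.

I would proceed as follows:

1. Look for any red shift of the visible flavin band while the LED stays on. A small one is encouraging, but continue regardless.
2. Run parent and variant at your working light intensity across a GTP series. Quench timed samples and quantify cGMP.
3. Fit the initial rates to v = kcat[E][S]/(KM + [S]). Compare both constants as well as their ratio, since kcat will govern output if your vesicles contain saturating GTP.
4. Repeat in darkness. A raised absolute rate suggests pre-activation and would mean leaky vesicles.

Precedent for activity behind such spectra is slim, so I cannot give you odds. Let the light and dark rates decide.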